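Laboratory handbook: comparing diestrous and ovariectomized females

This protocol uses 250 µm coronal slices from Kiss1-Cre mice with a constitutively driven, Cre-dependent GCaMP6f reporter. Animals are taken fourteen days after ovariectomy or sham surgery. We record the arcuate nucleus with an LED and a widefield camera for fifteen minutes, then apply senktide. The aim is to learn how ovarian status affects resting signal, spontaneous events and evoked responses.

Most people would optimize the image on a sham slice and keep those settings throughout. That can saturate the camera during stimulation, because ovariectomized tissue may start severalfold brighter, even with no evident increase in indicator protein or event frequency.

1. **Run senktide pilots in both groups first.** This matters most, since the brighter group also responds more strongly and clipped peaks cannot be repaired. Check sham events too, because light chosen for ovariectomized slices may leave them buried in noise.
2. **Take a reference image of every slice at one nonsaturating setting.** Resting signal is an outcome here and needs a common scale. Use event-free periods, subtract background, and nest cells within slices and mice, because they are not independent.
3. **Adjust only the LED if the movies need different settings.** Keep gain and exposure fixed while matching baseline histograms. Aim initially for a 90th percentile under about 30% of full scale, which leaves room for responses. Shams may need nearly all the available light, and ovariectomized slices only a small fraction.
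4. **Write down the settings and measure power at the sample.** Matched pictures look alike by design. Their underlying brightness is approximately (fluorescence − camera offset)/(power × exposure).
5. **Report events as (F − F0)/F0, using resting fluorescence for F0.** Scale thresholds to each cell's noise, since signal quality varies. Read amplitudes with care, because brighter cells have a larger denominator.
6. **Review peaks, baselines and bleaching.** No cell should saturate, and adjusted baselines and fading should be similar between groups. Otherwise, acquisition differences could pass for hormone effects.
7. **Test any explanation separately.** An expression claim requires protein measurement. Higher resting calcium is plausible but unproven, and requires calibrated ratiometric or lifetime imaging.

The direction of this effect is more certain than its size, and the evidence is narrow. Repeat the pilot if you change reporter lines or wait beyond about three weeks after surgery.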